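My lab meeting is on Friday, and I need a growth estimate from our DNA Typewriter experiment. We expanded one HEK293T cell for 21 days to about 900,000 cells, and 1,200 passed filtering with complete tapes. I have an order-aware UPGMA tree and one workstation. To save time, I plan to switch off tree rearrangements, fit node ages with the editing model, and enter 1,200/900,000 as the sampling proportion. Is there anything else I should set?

Drop the node-age fit. On an unchangeable UPGMA topology it can overstate growth by a factor of two or more, possibly because clustering errors get explained as very early divisions. For Friday, do this instead.

1. Multiply all UPGMA branch lengths by 21/root height. First check that the tapes have room left, since early saturation or drifting editing rates would undermine the scaling.
2. Keep those ages and fit a birth-death-sampling model with the sampling proportion estimated. Use your counted proportion only in a second run, as it can skew the answer.
3. Present net growth r, division minus death, and say that its interval excludes tree uncertainty.
4. Show exp(21r) beside your count, and ln(2)/r beside your line's known doubling time. Your count suggests about 0.65 per day. The shortcut has had little testing, so take any large mismatch seriously.

Afterward, run SciPhy with rearrangements on, a 21-day origin, individual tape rates and unequal insertion probabilities. It may take a couple of weeks or longer, but that joint estimate is the one to prefer.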